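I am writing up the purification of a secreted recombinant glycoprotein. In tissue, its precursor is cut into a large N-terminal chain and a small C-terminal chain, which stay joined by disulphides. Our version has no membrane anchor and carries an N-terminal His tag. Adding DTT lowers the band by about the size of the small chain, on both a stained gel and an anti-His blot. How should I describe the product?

Give both apparent sizes and state that they do not establish processing. Reduction usually slows a single chain, but there are exceptions. Truncated α2δ-1 secreted from HEK293 cells runs about 20 kDa lower when reduced, much as if δ had left, although it is mostly uncleaved. Your His blot cannot decide the matter, because that tag stays with the large band either way.

Your protein needs its own test.

1. Calculate the small chain's sequence mass. This, plus its glycans, is what cleaved protein should lose.
2. Blot reduced and unreduced samples using a small-chain antibody or a C-terminally tagged version. Signal in the reduced main band indicates uncleaved protein. Stop the run early enough to retain any released chain.
3. Measure the intact mass of desalted protein with and without reduction. Compare the measurements with each other, since glycans confound comparison with the sequence.
4. If blot and mass conflict, repeat under denaturing conditions, because incomplete reduction can hide cleavage.

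Describe the product as mostly processed only if the main species loses both its C-terminus and the expected mass.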